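A protein biochemist would assume that an intact sugar attachment site still receives its sugar. Yet in cell-free translation, acidic substitutions that disable an adjacent export signal can prevent attachment too, possibly because the transferring enzyme recognises the site poorly.

Similarly, a mutation meant to stop the kinase BRAF from pairing also weakens its binding to certain inhibitors. A drug response lost through poor binding can then be attributed to lost pairing. Each alteration removes more than its label says.

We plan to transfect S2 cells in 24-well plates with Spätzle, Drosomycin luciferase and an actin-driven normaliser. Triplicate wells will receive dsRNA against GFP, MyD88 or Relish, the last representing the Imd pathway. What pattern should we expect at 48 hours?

One intervention here stands for one function, but any second function that it supports will fail with it. Imd signalling is the intended casualty, like export or pairing, and Toll output is the possible extra one. Expect high signal with GFP and low signal with MyD88, but Relish may be low too, falsely implicating Imd.

This Toll response can need both Relish and Dorsal without needing upstream Imd components, so Relish is an unsafe negative control. Reports are mixed, which makes local calibration necessary.

1. Add Dorsal, Dif, PGRP-LC, Imd, Tab2 and Kenny knockdowns, plus uninduced GFP wells.
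2. Verify that the Imd-side dsRNAs suppress Attacin A induction by heat-killed E. coli.
3. Judge specificity by Imd or Kenny knockdown, which should preserve the Spätzle response.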